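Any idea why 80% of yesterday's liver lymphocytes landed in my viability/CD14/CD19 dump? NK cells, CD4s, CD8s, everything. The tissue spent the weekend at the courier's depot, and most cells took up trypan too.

They are almost certainly dead. Your viability dye shares the channel with CD14 and CD19, so dead cells land there whatever their lineage. Trypan uptake confirms it independently of the staining or compensation, and a weekend at the depot is ample explanation, since liver deteriorates quickly, especially once the cold packs have warmed. I wouldn't change the panel or the isolation on the strength of this sample.

You may still get something from the remaining 20%. Plot the dump against forward scatter, take the clearly negative cells with normal lymphocyte scatter, and check that the singlets give clean CD3, CD56, CD4 and CD8 populations. Even so, treat the results as descriptive, because subsets die at different rates and markers such as CD62L, CD16 and chemokine receptors change with storage. I'd record the delay, exclude the sample from comparisons with fresh tissue, and skip functional assays. If it is irreplaceable and you have cells left, sorting or magnetic dead cell removal will clean it up, though neither will undo the bias.

For the next one, ask for dispatch between Monday and Wednesday on a tracked overnight or same-day service, with your mobile number on the box. Have the tissue fully submerged in cold University of Wisconsin solution or a tissue storage solution, with enough cold packs to hold 2 to 8°C for 48 hours and padding so that it cannot freeze. Cold RPMI is fine for a journey of a few hours. Aim to process within 24 hours of resection.

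If Friday surgery is unavoidable, arrange same-day collection, or ask the sending site to isolate and freeze the mononuclear cells in FCS with 10% DMSO for later shipment on dry ice. It also helps to agree a viability cutoff in advance, say 70%, so that a quick count tells you whether a late sample is worth the antibodies.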